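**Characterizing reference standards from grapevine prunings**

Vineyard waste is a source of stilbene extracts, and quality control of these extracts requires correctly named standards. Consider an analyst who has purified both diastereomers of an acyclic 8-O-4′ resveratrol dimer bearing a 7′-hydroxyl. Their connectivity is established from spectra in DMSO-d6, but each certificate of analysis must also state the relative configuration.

Most analysts would first measure J(7′,8′), expecting a much smaller value for erythro. In DMSO-d6, however, both isomers give slightly more than 6 Hz. Couplings and ROE both fail, even in the corresponding ethers. Instead, compare C-7′ and C-8′ in carbon spectra acquired under matching conditions. Provisionally designate as threo the standard in which both resonate about 0.5–1 ppm further downfield. Then change to acetone-d6, where its coupling should be near 7.0 Hz, against 5.8 Hz for erythro. Evidence for this check is sparse, so require both criteria to agree.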